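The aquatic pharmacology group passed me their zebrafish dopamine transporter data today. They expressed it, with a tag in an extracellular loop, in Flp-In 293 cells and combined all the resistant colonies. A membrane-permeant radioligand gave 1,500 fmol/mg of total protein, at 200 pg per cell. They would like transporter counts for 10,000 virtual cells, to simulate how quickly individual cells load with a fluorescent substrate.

The average is easy: 0.602 × 1,500 × 200 gives M of about 180,000. My instinct is to add modest scatter because every colony should use the same locus. But these cells were only ever tested for surviving an antibiotic. Some receptors in such pools span undetectable to very high levels, while others are uniform. That evidence is thin and concerns GPCRs, so I can't predict this transporter. If half the cells lack it, the others carry 360,000, and I would get both groups' loading wrong.

I'll request tag staining of permeabilised cells, since the radioligand reaches internal sites too. Parental cells will define background, and counting nuclei will keep dark cells in the tally. Then I can subtract background, scale the intensities to average M and resample them. Uptake depends on surface transporter, so I also want a chilled live stain.

Meanwhile, I'll simulate empty fractions f of 0, 0.25 and 0.5, giving the remainder lognormal counts with mean M/(1 − f) and coefficients of variation from 0.35 to 1.5. If these trial populations load differently, the answer must await staining.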